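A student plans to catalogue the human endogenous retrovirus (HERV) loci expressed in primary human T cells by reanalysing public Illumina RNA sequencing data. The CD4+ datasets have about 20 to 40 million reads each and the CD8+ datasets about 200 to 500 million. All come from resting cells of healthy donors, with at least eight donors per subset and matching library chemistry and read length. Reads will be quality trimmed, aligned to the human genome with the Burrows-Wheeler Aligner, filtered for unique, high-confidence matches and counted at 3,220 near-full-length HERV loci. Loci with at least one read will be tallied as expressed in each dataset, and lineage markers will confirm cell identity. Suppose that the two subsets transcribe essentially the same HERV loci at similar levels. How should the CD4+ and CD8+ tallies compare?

A locus enters the tally when a single read survives processing, so the tally depends on both transcript abundance and the number of reads sampled. Trimming removes some usable sequence, the Burrows-Wheeler Aligner handles splice junctions poorly, and unique-match filtering discards reads from young, closely related HERVs. These losses can be considerable for individual loci, but matching chemistry and read length should make them similar in both subsets. They create no difference themselves, although they push more loci towards the detection limit.

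Depth is not matched, with the CD8+ datasets roughly ten times larger. This would be harmless only if nearly every transcribed locus were already detected at 20 to 40 million reads, which is unlikely because many HERV loci are very weakly transcribed. A locus averaging 0.3 reads in a 30-million-read library is detected about 26% of the time. At 300 million reads, it averages three reads and is detected about 95% of the time. Additional donors would simply reproduce this bias in the per-dataset tallies.

Extraction and library preparation also carry through some unspliced host RNA and potentially traces of genomic DNA, both of which can map uniquely to HERV loci. One such read is enough for a call, so deeper libraries collect more background positives even at identical contamination levels. Lineage markers would reveal neither effect.

The CD8+ tallies should therefore be substantially higher despite essentially identical biology, plausibly by a rough factor of 1.5 to 3, depending on the abundance distribution. The CD4+ loci will look largely like a subset of the CD8+ list, with the apparent CD8-specific loci mostly supported by few reads. The student should downsample all datasets to the same number of uniquely mapped reads, plot detection against depth, and compare expression using depth-normalized counts with a threshold both groups can support. At matched depth, the tallies should be similar.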